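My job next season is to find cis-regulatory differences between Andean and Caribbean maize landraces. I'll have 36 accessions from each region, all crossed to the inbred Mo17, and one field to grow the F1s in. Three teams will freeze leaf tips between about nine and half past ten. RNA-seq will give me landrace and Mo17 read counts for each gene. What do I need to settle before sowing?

The layout matters most. My first thought was to give each region its own strip, since two alleles in one cell ought to control for each other. But a ratio only removes what scales both alleles equally. In leaves of field-grown maize hybrids, ratios at hundreds of genes vary with collection order over a window as short as mine. Most genes show no detectable ratio shift, yet those that do can outnumber the ones that differ between populations. I can't say how many false hits separate strips would give, and I couldn't pick them out.

It might be regulation changing through the morning, or it might be local conditions or leaf stage along the route. Since that's unresolved, I need balance in both time and space.

1. I'll sow each Andean hybrid beside a Caribbean one, with the pairs in randomised blocks. Teams will walk in field order, so each meets both regions throughout. Every tube gets an order number, time, team and position.

2. I'll filter reads and SNPs for reference bias, expecting order effects to survive that.

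3. I'll plot region against order and position. Without overlap, no adjustment will reliably separate region from sampling.

4. Given overlap, I'll fit each gene's log2(landrace count/Mo17 count) on region, block, team and a cubic in order within each team, plus design covariates such as latitude of origin. Each ratio gets weighted by its expected precision. For counts L and M, counting variance is roughly proportional to 1/L + 1/M, so I can use its inverse.

5. I'll report the adjusted region effects, with the number of order-dependent genes next to the number that differ by region.

If the teams end up doing one region and then the other, I'll call the contrast confounded and repeat it interleaved. If the interleaving holds, I'll take differences that survive adjustment as evidence of cis-regulatory divergence in leaves under these conditions.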